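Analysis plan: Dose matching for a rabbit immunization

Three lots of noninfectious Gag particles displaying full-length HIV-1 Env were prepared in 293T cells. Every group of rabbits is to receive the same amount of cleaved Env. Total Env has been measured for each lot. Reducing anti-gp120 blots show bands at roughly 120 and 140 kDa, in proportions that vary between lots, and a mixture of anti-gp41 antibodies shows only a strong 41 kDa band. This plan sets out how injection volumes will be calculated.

**Band identity.** Volumes will be fixed only after the 140 kDa species is assigned. We will provisionally count it as uncleaved gp160, which can run there and escape antibody mixtures that readily detect free gp41. If precursor makes up half a lot's Env, counting everything as cleaved would deliver half the intended dose.

**Primary test.** After verifying the epitope, we will probe with the membrane-proximal external region antibody 2F5 (2 µg/ml), alongside Env-free particles and comparably loaded gp160. Specific staining of the upper band alone, however weak, will support precursor. Blanks will be disregarded if control gp160 is undetected.

**Corroboration.** Complete PNGase F digestion of denatured, reduced samples should leave anti-gp120 products near 60 and 90 kDa if precursor is present. GNA lectin should favor the upper band.

**Calculation.** Using unsaturated, background-subtracted anti-gp120 signals, we will calculate f = lower/(lower + upper) and volume = target dose/(f × total Env concentration).

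**Limitations.** Transfer, antibody binding and shedding make f approximate. The detection failure is sparsely documented, so our own controls will govern the assignment.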